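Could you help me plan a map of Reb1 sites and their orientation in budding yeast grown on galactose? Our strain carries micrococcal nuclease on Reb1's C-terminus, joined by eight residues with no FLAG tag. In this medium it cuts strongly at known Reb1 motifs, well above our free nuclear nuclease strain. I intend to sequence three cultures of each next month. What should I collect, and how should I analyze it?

Use the strain you have. The concern with eight-residue linkers arises when someone drops 3×FLAG from the 33-residue version hoping for sharper cuts. They get essentially the same pattern or, in bench experience, sometimes lose cleavage, which is why new constructs should default to the long linker. Your fusion already cuts its motifs well above background, so rebuilding would gain you nothing.

1. Grow the three fusion cultures and three control cultures in the same galactose medium, then harvest and permeabilize them identically.

2. Bring the cells to 30°C and add calcium to 2 mM. Stop at about 30 seconds, with the stop solution ready beforehand so that timing is consistent. Peaks at this stage are reproducible and carry strong motifs.

3. Purify the DNA, prepare and sequence the libraries, and count mapped fragment ends at every base.

4. Multiply each library's counts by genome size divided by its number of mapped fragments. Subtract the equally normalized free-nuclease signal, and call the peaks that recur across cultures.

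5. Find strong Reb1 matches (p < 0.001) at those peaks, align them by strand, and average the ends per base across 100 bp. Without strand alignment, opposite-facing sites would blend into a symmetric profile.

6. Compare the flanks. C-terminally tagged Reb1 cuts mainly upstream with either linker, so the same early libraries should give you orientation.

You can skip a 20-minute sample. Should you collect one, treat its additional poor-motif peaks as unconfirmed until another assay supports them, because subtracting free nuclease does not rule out nonspecific cutting in open chromatin near real sites.

Go ahead next month with your existing strain and the 30-second digestion.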